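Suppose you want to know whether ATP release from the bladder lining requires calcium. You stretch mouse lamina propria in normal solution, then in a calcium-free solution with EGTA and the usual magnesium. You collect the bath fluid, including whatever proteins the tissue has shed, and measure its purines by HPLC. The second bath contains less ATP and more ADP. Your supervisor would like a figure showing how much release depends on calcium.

Bath ATP reflects release minus destruction, and consecutive destruction steps can respond oppositely to calcium. With magnesium present, EGTA can make these shed enzymes consume ATP faster yet stop consuming ADP. Textbook NTPDase1 behaviour would never tell you that, and it could explain your result without any change in release. So collect enzymes in normal solution, remove the tissue, and exchange them into each buffer. Follow etheno-ATP and etheno-ADP in separate tubes, then account for those breakdown rates before estimating release. Laboratories disagree here, so check your own preparation.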